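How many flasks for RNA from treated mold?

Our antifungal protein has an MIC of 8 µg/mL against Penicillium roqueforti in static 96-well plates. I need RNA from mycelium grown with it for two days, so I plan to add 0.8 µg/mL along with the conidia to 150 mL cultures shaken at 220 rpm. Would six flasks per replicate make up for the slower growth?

Best answer: First titrate the protein in those flasks, under your exact harvest conditions. Run twofold steps from 0.5 to about 0.008 µg/mL, plus an untreated control, and weigh the mycelium. Go lower if necessary, and count flasks only once a dose gives reproducible partial growth.

Your six could all be empty. With strong shaking, a protein added at inoculation can stop growth near MIC/60 and cost about 95% of the biomass near MIC/130, even with richer medium and more spores. Evidence for those fractions is narrow, so trust your own weights.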